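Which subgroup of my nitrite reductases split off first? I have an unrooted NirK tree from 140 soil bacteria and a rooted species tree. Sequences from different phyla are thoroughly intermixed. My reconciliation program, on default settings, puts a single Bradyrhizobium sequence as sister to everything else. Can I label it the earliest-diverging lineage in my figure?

Not yet, because that label depends on the root. Intermixed phyla suggest heavy transfer, which drags parsimony roots toward the tips.

Reroot with minimal ancestor deviation (MAD), which places each leaf pair's ancestor as near halfway between them as possible overall. Then reconcile and count transfers per leaf. Above roughly 0.05 (0.1 for a nearly flawless tree), read the branching order from MAD, remembering that it assumes broadly similar rates. Otherwise, root by reconciliation using loss 1, duplication 2 and transfer 5. That beats the default transfer cost of 3, but cannot overcome heavy transfer.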